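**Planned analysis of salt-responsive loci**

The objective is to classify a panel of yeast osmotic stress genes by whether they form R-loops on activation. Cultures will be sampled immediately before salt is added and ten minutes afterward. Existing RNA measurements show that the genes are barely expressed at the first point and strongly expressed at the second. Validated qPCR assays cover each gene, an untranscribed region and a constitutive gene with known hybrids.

**Assay.** Classification will rest on R-ChIP. Cells expressing FLAG-tagged RNase H1 and empty-vector cells will receive 1% formaldehyde in the flask, at growth temperature, for 10 minutes before any centrifugation. After quenching, lysis and sonication, we will keep 2% as input, immunoprecipitate the tag, reverse crosslinks and amplify the DNA.

**Rationale.** Fixation matters most. Conventional S9.6 DRIP requires hybrids to persist through DNA isolation, and those formed in a sudden response may not. A blank DRIP result will therefore never count as absence, however well the constitutive gene is recovered.

**Decision rule.** Percent input will be approximated by 2 × 2^(Ct_input − Ct_IP), without scaling to the constitutive gene. Across independent cultures, a positive locus must gain signal after salt and surpass both the untranscribed region and salt-treated empty-vector cells, which control for the stickiness of active genes.

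**Limits.** The benefit at salt-induced genes is plausible but unestablished, and matched DRIP samples will check it. Because binding reports hybrids indirectly and the enzyme can degrade some, other loci will be labeled "not detected."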